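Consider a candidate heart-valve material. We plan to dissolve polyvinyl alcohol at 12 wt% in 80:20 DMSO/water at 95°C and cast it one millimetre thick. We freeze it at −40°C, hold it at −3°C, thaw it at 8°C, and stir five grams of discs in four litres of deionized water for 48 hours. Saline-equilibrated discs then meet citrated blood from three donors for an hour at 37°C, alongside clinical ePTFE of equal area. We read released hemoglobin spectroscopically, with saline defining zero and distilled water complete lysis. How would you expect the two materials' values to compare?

Let's follow the DMSO first, since enough of it could damage red cells. Five grams of gel starts with roughly 3.5 g. The cold cycle creates a physical network held by PVA crystallites, with no chemical crosslinker to leach out. Small molecules escape a one-millimetre hydrated sheet over minutes to an hour or so, making 48 stirred hours ample for equilibration. Even without changing the four litres, we end up near 0.09% DMSO, or about 11 mM. Saline equilibration and then blood dilute it further, leaving us far below the percent-level concentrations that could matter.

Next we follow the water that replaced it. A disc taken straight from deionized water could lyse nearby cells osmotically, but ours are equilibrated in saline, so they arrive isotonic. The cells then spend an hour against a soft, neutral, highly hydrated surface with little tendency to disrupt membranes. Clinical ePTFE is similarly undamaging under these mild conditions.

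Finally we follow any released hemoglobin to the spectrometer. Could the gel retain it and look falsely good? To hide substantial lysis, it would have to capture most of the free protein. PVA binds protein weakly, and hemoglobin would penetrate only roughly a few tenths of a millimetre in an hour. With the liquid volume comfortably exceeding the disc volume, most stays in the supernatant, so any loss is a small fraction of an already small signal.

We should therefore expect both materials to read close to the saline control, probably around 0–1% hemolysis and below the usual 2% nonhemolytic limit, with no meaningful difference between them. That would make the PVA comparable to ePTFE for contact hemolysis, while thrombosis and cell damage under valve flow remain separate questions.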